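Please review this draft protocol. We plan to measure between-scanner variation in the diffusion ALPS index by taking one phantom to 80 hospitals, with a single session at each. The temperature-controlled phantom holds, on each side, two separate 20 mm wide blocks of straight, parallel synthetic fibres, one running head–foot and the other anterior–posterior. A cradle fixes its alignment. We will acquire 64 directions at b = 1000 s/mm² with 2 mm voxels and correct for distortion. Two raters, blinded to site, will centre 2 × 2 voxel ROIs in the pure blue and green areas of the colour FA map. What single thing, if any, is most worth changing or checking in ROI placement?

Let's draw one block with its ROI. The block is 20 mm across and the ROI is 4 mm, so centring leaves 8 mm, or four voxels, on each side. A rater who misses by one voxel still has 6 mm of clearance. Partial volume reaches about a voxel inward, Gibbs ringing has largely faded by that depth, and residual distortion of a millimetre or two cannot bring us to the edge.

Next we ask whether choosing pure colour biases the index. In a brain it could, because fibres cross and fan, and moving the ROI changes the tissue sampled. Here the blocks are separate and their fibres parallel, so the whole interior should be the same colour. We are using colour to locate a block, with little scope to select favourable diffusivities.

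Alignment matters because ALPS uses diffusivities along fixed axes. Axial diffusion leaks into a transverse measurement as the squared sine of the tilt, which at two degrees is about 0.001. Even with axial diffusivity four times radial, the error is around 0.4%. The cradle limits this, and moving an ROI along straight fibres would not alter it. Likewise, gradient nonlinearity changes over much longer distances than a rater's 2 mm disagreement, and temperature is controlled and largely cancels in the ratio.

Four voxels does sound small. But each is fitted from 64 directions, and we average across blocks and sides. If we assume an unweighted signal-to-noise ratio near 30, we expect index noise on the order of 1%. That is a floor on what single sessions can resolve, but it adds in quadrature, so a true 3% spread would read as about 3.2%. Shifting the ROI would not lower it, and the two blinded raters already let us measure placement disagreement.

Placement is therefore unlikely to contribute appreciably to the variation between hospitals, and we can keep the ROI procedure as drafted.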